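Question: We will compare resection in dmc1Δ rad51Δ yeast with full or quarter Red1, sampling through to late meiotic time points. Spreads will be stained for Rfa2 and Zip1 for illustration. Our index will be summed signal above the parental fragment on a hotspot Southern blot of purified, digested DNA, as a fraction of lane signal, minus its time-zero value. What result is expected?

Model answer: Unequal loading is the usual worry, but expressing signal as a fraction of each lane removes it. A summed signal can also overstate its target if something else contributes, as when metal in peptide aggregates is all counted as bound although some is probably accumulated salt.

In these strains, RPA clumps unrelated to resection can swell total Rfa2 staining, especially at low Red1. To interfere, however, they need a readout that detects RPA. This index comes from probing purified DNA, so clumps add nothing.

Proceed as planned. Quarter-Red1 cells resect further, and longer tracts destroy restriction sites, yielding bands above the parental fragment. Expect a higher index in that strain at late times, and measure break levels separately, since its fewer breaks will partly mask the difference.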